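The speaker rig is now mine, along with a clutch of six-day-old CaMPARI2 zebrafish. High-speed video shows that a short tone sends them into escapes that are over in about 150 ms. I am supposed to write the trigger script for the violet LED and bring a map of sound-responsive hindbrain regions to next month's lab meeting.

The natural choice is to illuminate right after the escape, but that assumes convertibility peaks at once. It seems to peak later, so a 250-ms onset yields weaker, less uniform labeling than 500-750 ms. My script will wait 750 ms from each tone and then illuminate for 250 ms, over about 100 tones spaced 45 s apart. Control pulses will end at tone onset. Since not every lab finds the same timing, I will first compare 250, 500, 750 and 1,000 ms for strong, reproducible labeling in known auditory regions.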